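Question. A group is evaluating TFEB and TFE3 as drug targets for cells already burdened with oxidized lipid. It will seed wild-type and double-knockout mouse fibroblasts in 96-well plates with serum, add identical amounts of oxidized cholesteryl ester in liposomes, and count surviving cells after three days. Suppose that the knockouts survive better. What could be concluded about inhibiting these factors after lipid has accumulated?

Model answer. The genes are missing throughout the experiment, yet the claim concerns only its last stage. Because processes share machinery, one deletion can disable several, and assigning the whole effect to one overstates its importance. Cutting a loop out of a DNA-copying enzyme can mislead in this way, when the cut also takes a hinge residue that positions the DNA.

Here the additional casualty could be ingestion of the lipid. Cells that took in less might survive better, encouraging work on a drug that would do nothing for cells already loaded.

TFEB/TFE3 double-knockout fibroblasts can indeed show low dextran accumulation and no detectable added cholesterol from liposomes, even when well fed, probably because they engulf less fluid. Not every laboratory sees a deficit, so it needs testing in these lines. Until then, resistance cannot be distinguished from failed delivery.

The group should first measure the lipid in washed cells by mass spectrometry, across doses and including early times. It should then compare survival at doses giving equal lipid per milligram of protein, each with its vehicle control. If loads never overlap, the question remains open, and the group should try loading cells first and acutely depleting the factors afterwards.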